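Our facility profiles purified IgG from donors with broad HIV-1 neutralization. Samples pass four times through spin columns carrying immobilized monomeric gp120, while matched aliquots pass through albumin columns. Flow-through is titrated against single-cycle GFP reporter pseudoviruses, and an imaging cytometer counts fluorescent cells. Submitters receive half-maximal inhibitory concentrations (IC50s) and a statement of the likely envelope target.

1. Record a column effect when IC50 rises more than twofold over the albumin control. This measures capture by that particular gp120 preparation.

2. Keep the N332 supersite under consideration when activity flows through. Up to around half of broad responses requiring it may be poorly captured, so sorting by column result mislabels them.

3. Plate every untreated IgG against single and double supersite glycan knockouts and their parents. This is the deciding step, and doubles matter because antibodies may switch to a neighboring glycan.

4. Divide mutant IC50 by parent IC50, and look for increases in more than three strains, ideally across clades. One strain alone may behave unusually.

5. Include apex mutants at 160, 166, 169 and 171, because responses can be mixed.

6. Let consistent knockout shifts override a negative column result. Report their median size and frequency as evidence of dependence, since mutations can also alter folding.

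7. Log both outcomes for each donor. Evidence from other laboratories is mixed, so our own records must show how often these columns miss the site.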